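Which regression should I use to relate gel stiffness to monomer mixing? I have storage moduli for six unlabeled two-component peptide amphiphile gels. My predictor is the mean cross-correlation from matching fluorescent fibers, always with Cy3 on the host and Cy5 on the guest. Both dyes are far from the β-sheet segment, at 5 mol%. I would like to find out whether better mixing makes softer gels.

Validate your predictor first by imaging every pair again with Cy5 on the host and Cy3 on the guest. That switch can change the mean and distribution even with labeling like yours, and replication cannot remove the bias. If it reorders the pairs or rivals their differences, drop the predictor. In either case, rank unlabeled blends by agreement between circular dichroism (departure from the composition-weighted pure signals suggests mixing) and hydrogen/deuterium exchange mass spectrometry (converging monomer kinetics suggest mixing). Compare stiffness against that order, treating it as qualitative.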